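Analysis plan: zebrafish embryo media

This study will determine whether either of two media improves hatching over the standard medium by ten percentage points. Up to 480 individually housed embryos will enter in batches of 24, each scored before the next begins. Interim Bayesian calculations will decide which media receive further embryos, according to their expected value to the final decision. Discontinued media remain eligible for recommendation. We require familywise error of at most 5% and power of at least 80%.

Each hatching probability will have a Beta(1 + hatched, 1 + unhatched) posterior. We will continue the set of media giving the greatest expected increase in the probability that our best decision is correct, averaged over beta-binomial predictions for the next batch.

An unchanged total and final rule do not guarantee error control under this scheme, probably because discontinuation preserves misleading early estimates. The initial balanced stage will therefore be our primary means of control.

We will first confirm that a single-stage design meets both targets with type I error to spare, revising the size or margin otherwise. With dropping enabled and all embryos used, we will then simulate equal hatching rates, increasing the initial stage in steps of 24 until familywise error is at most 5%. Power will be checked next.

Only after fixing that stage will we replay both scenarios to choose the largest stopping threshold meeting both requirements. The experiment will end when the expected increase is no greater than this threshold. Validation will use 5,000 new simulations per scenario, including a comparison that retains every medium.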